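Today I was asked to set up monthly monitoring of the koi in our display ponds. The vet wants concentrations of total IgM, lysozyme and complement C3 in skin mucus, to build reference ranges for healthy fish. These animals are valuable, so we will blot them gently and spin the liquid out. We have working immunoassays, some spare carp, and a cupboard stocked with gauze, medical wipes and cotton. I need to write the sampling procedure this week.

My instinct is to pick one material and stick to it. That would be repeatable, but absorbents retain proteins selectively, so one of my reference ranges could mostly reflect what the fabric lets go. In salmon, wipes seem to suit specific IgM and gauze suits C5, each losing the other protein. That evidence is narrow, and I cannot carry it over to koi or these targets.

What I need is mucus that has met no absorbent. I will scrape about twenty spare carp and split each sample into four 300 µL portions. Each goes into a 0.45 µm spin filter, three with comparable amounts of a candidate material and one with none. After ten minutes at 13,000 × g and 4°C, I will assay all three proteins, keeping matched portions on one plate.

Recovery is 100 times the absorbent concentration divided by the control concentration. For each protein, I want it high and steady across weak and strong samples. If different materials win, each koi gets separate pieces on untouched skin, spun in separate tubes.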